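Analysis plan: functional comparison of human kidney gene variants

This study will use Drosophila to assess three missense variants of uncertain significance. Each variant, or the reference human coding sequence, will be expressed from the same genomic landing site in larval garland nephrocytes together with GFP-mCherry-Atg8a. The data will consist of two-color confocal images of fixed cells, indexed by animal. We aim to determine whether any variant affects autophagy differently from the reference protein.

**Primary outcome.** We will measure mean GFP over the entire cell and interpret a reduction relative to controls as increased autophagy. Garland nephrocytes are thought to turn over the reporter too quickly to display large autophagosomes, and their mCherry signal is not dependable. Because reporter builds up when autophagy stalls, scoring bright puncta could misclassify an inhibitory variant as an activator. Red-only area and color ratios will not be used.

**Design.** All groups will share a driver, rearing temperature and number of UAS transgenes. A neutral transgene will define baseline, Tor RNAi will induce autophagy, and Atg5 RNAi will block it. We will provisionally allow ten larvae per group and revise this using effect sizes from our controls.

**Acquisition.** One set of imaging parameters will be chosen to keep the weakest control cells detectable and the strongest below saturation.

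**Calculation.** A blinded analyst will outline cells at their central plane, subtract background from mean GFP, and average the three brightest representative cells per animal. Relative GFP will equal that average divided by the mean of the neutral animals. Ratios below one will suggest enhanced autophagy, and ratios above one reduced autophagy. With the animal as the statistical unit, we will compare each construct with baseline and each variant with the reference protein.

**Acceptance criterion.** Rapid degradation is an inference, and results from other laboratories are mixed. The analyst must therefore verify that Tor RNAi decreases GFP and Atg5 RNAi increases it before interpreting any variant.

**Confirmation.** Differences in cell size or reporter synthesis could mimic an effect. Variants of interest will be retested with plain GFP, which should not change, and those that dim the reporter will be tested for recovery under Atg5 knockdown. Electron microscopy will assess autophagic vesicles, with Nile Red staining to help exclude lipid droplets. Values will be reported as a relative index, without conversion to degradation rates.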